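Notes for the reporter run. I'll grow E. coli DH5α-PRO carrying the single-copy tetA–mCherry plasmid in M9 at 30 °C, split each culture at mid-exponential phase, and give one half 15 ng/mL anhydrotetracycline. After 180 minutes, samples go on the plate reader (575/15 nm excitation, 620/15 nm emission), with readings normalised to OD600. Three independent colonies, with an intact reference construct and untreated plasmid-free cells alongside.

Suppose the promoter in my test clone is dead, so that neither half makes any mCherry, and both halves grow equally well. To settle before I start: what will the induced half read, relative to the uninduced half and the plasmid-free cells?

I'm relying on a method built for cell suspensions in which the reporter is the only fluorescence that changes on induction. It assumes that the inducer is optically silent at the chosen wavelengths, and that cellular background per unit of OD is similar across samples. I need to check whether both hold here.

Anhydrotetracycline gives me pause because, unlike IPTG, it is fluorescent, and it becomes brighter when bound with magnesium to TetR, which DH5α-PRO makes. Only the induced half receives it, so it could in principle mimic weak expression. However, it absorbs mainly in the violet and blue, around 430–450 nm, and my excitation band is roughly 568–583 nm. Its emission tail may reach 620 nm, but that hardly matters if I am not exciting it. The dose is also only about 35 nM. Even allowing for accumulation in cells, it would need appreciable absorption in the yellow to show above background, and it lacks that.

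Could the treatment change the cells' own background instead? Flavins are also excited mainly by blue light, M9 contributes little in the red, and 15 ng/mL is well below the usual inhibitory range. With equal growth, I have no reason to expect a meaningful change in autofluorescence or scattering. The one practical point is that a fixed medium and plate signal divided by different ODs can create a false difference, so I'll subtract an M9 blank from both measurements, particularly if the plasmid-free culture reaches a different density.

The method's assumptions hold, then. With a dead promoter, I expect the induced half to read the same as the uninduced half, a ratio of about one, and both to match the plasmid-free cells within measurement noise. That reading will be the low autofluorescence background, while the intact reference should rise clearly on induction.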